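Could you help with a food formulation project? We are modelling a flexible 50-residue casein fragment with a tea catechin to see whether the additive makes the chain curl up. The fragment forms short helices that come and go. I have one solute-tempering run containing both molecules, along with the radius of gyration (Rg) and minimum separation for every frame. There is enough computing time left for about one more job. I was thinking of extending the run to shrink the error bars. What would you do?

Spend that time on the casein fragment alone, keeping the force field, box and temperature ladder and aiming for a similar length. Moments when the catechin has drifted away are an unreliable substitute. They can overstate the free chain's Rg by around an ångström, even with tidy error bars, and so create apparent curling. The size and sign of this offset are uncertain for a new system.

Next, take the unscaled replicas and select bound frames with a 6 Å heavy-atom cutoff. Subtract the catechin-free run's mean Rg from the bound mean, using √(SE₁² + SE₂²) from block averaging as the error. Repeat with all frames for the net effect at your concentration, and with unbound frames to expose any offset.

Finally, look at size and helicity together, since a steady average can conceal more compact helix. Compute Sα, a smooth count of helical six-residue windows. Count frames inside the compact Rg basin whose Sα exceeds a threshold just above the additive-free minimum. Compare those fractions between ensembles, and check that shifting either threshold preserves your conclusion.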